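If you studied autophagy, the cell's recycling system, you would probably assume that well-fed cells make a safe negative control. But the bafilomycin added to measure turnover itself raises a start signal for recycling, probably by generating oxidants. Compare starved cells with that control, and you may underestimate what starvation does.

A difference can even vanish. In yeast, a certain mutation enlarges clumps of a prion protein. Add a tagged piece of the protein to follow them, and mutant and normal look alike, possibly because the piece draws in clump-splitting machinery. In both experiments, treating every sample identically fails to protect the comparison, because the measuring reagent joins in the biology.

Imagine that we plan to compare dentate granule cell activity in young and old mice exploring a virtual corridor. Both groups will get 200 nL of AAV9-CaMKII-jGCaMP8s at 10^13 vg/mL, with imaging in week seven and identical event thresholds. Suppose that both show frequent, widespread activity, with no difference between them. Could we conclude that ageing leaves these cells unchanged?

Look at what both groups receive. Our young mice correspond to the fed cells, and the indicator to the reagent that everyone gets. Slow calcium indicators can drive granule cells towards overactivity, and that could swamp a real effect of age. We couldn't say that an effect was hidden, but we couldn't say that it was absent either.

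And unlike a dish of cells, a mouse can become epileptic. Strong viral expression of jGCaMP8s or GCaMP6s in these neurons can set off generalized seizures, typically between weeks six and eight. GCaMP6f, delivered comparably, almost never does. So let that risk choose your indicator, even though you will lose small events. Use GCaMP6f, pilot dilutions at both ages for the full duration with implants and weekly EEG, and make your comparison at the lowest usable dose.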